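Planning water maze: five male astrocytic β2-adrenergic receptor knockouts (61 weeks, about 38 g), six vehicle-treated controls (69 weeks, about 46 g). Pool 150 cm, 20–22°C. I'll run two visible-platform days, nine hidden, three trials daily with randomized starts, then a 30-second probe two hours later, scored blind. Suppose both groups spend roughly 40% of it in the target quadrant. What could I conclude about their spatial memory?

Quadrant time passes from a stored location, through recall and swimming, to a percentage, so each step deserves a check.

At recall, a probe two hours after training combines memory from nine days with that day's refresher. A deficit confined to longer retention could be missed, which matters because astrocytic β2 signalling is linked to consolidation. This limits the claim without invalidating the measurement.

During swimming, the controls' extra eight weeks and eight grams could affect speed or cooling and conceal a small knockout deficit. However, a 30-second probe demands little endurance, and visible-platform performance and swim speeds should expose any substantial handicap.

At scoring, floating near the release point could inflate occupancy, but only if release were in or beside the target quadrant. Circling the wall would give about 25%, so it cannot readily explain 40%.

Provided the preference is consistent across animals released away from the target, roughly 40% against 25% chance indicates that both groups learned the location and remembered it at two hours. The knockouts would show no evident impairment under these conditions. Five versus six mice cannot establish equivalence, and a claim about longer retention would need a probe at 24 hours or later.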